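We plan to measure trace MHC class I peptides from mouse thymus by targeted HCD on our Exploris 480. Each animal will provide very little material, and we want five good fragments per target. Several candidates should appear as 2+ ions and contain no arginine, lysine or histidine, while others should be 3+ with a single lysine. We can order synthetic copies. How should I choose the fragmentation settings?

Start with the ions you describe, since their charge exceeds their count of Arg, Lys and His. On this instrument, such precursors favor lower normalized collision energies as a group, and the default of 30 often costs signal. An optimum can fall in the mid-teens even when five fragments are needed, but don't assume that value. Order the standards, infuse them, and sweep every charge state from 4 to 42 in steps of 2. Among fragments of three or more residues, maximize the fifth strongest, and use that measured energy for each precursor.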